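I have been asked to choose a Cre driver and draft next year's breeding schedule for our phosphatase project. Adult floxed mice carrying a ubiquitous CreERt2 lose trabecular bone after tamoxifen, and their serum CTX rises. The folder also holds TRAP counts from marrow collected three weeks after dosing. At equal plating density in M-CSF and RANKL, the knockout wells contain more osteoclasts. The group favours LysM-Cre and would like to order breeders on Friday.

A quick recommendation of LysM-Cre would treat those counts as evidence that the phosphatase acts within osteoclast precursors. But the cells spent three weeks in a mutant mouse, where stroma, cytokines or hormones could have primed them or changed their proportions. Equal plating does not undo that, and more mice would repeat it. The whole difference could originate in another cell type, and I could spend a year breeding the wrong cross.

I need cells that lose the gene only after leaving the animal.

1. I will grow marrow macrophages from undosed floxed CreERt2 mice and Cre-negative littermates.
2. Before adding RANKL, I will split each preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, adjusting for deletion and viability.
3. I will blot for the phosphatase, since a reporter can overstate its loss.
4. I will measure TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption. I need wells with M-CSF alone as negative controls, and submaximal RANKL so that a ceiling cannot hide an increase.
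5. I will calculate treated minus vehicle for Cre-positive cells, subtract the same difference for Cre-negative cells, and compare the confidence interval with the effect in the folder.

If the increase reappears, a myeloid driver is a sensible purchase. If deletion is efficient and the interval sits near zero, well short of the original effect, I should look elsewhere first, perhaps with an osteoblast-lineage driver. An interval covering both possibilities settles nothing. I would also consider deleting paralogues together before dismissing the family.

The evidence for this carry-over comes from one kinase family in mice, so I cannot guess its likelihood here. A dish can also miss roles in earlier progenitors or roles needing absent signals, which leaves the final test to the cross. I will ask to postpone Friday's order.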